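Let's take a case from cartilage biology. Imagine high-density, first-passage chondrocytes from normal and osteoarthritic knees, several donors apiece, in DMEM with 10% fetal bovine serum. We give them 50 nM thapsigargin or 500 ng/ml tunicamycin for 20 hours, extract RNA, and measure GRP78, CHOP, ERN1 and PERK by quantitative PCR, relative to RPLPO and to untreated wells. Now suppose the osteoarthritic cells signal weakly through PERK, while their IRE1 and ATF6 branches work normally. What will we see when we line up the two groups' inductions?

Let's start with what qPCR sees, which is transcript abundance. PERK signals through phosphorylation, so its own mRNA doesn't measure its activity. CHOP is our useful reporter, because it depends heavily on PERK, eIF2α and ATF4, while GRP78 is driven mainly by ATF6 with help from XBP1.

Could cell death fake the difference? It would take substantial, unequal loss between groups. At these modest doses, dense chondrocytes in serum should mostly survive 20 hours, and preserved GRP78 induction would argue against general collapse.

Could the other branches hide the defect? ATF6 contributes to CHOP, so some induction will remain, but it is unlikely to replace the PERK input. A higher untreated baseline could also shrink a fold change, so we should look at those wells' values too. Without a PERK defect, and with similar baselines, the groups should rise alike.

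With both drugs, then, we expect clearly weaker CHOP induction in the osteoarthritic cells, alongside largely preserved GRP78 induction. ERN1 should be similar or somewhat lower, since ATF4 can feed its transcription even when IRE1 itself works normally. PERK mRNA may well look alike in both groups. The telling result is CHOP lagging relative to GRP78.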